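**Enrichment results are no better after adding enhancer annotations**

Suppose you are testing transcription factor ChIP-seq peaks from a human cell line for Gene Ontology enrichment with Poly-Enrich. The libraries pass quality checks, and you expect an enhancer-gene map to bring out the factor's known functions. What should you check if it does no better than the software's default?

ChIP-seq samples binding across the genome, while an enhancer map is assembled from separate experiments and covers only part of it. Intersecting the two leaves some distal peaks without a gene. Dropping them looks careful, but maps significantly beat nearest-gene assignment only when these peaks go to the nearest gene.

**Check:** Count the distinct peaks before and after assignment. A shortfall means peaks are being lost. Also look for any setting that extends enhancers.

**Fix:**

1. Pool DNase and FANTOM5 enhancers across cell types, and connect them to genes with ChIA-PET, FANTOM5 and DNase-correlation links. Several other combinations work about as well, and you don't need a map specific to your cells.
2. Restore the original enhancer boundaries. With step 4 in place, extension to 1 kb is harmful far more often than useful.
3. Assign peaks more than 5 kb from a transcription start site to their linked genes.
4. Assign every distal peak still lacking a gene to the nearest start site. This is the essential repair, because it completes coverage and raises sensitivity.
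5. Assign promoter peaks to their nearest gene, unless you are asking only about distal regulation. Distal peaks alone won't outperform nearest-gene assignment of the full set.

**What to expect:** The best maps improve F1, which balances precision and recall, by about 0.2 when both approaches use distal peaks only, or about 0.05 when both include promoters. Gaps in the link catalogs are the likely reason step 4 works, but retaining more peaks could itself be responsible. Genes added in that step remain unconfirmed as targets.

**Action:** If your priority is avoiding false individual links, use plain nearest-gene assignment, because the best map gives up about a fifth of the specificity to roughly double sensitivity. For enrichment, rerun with unpadded enhancers and every leftover peak assigned.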